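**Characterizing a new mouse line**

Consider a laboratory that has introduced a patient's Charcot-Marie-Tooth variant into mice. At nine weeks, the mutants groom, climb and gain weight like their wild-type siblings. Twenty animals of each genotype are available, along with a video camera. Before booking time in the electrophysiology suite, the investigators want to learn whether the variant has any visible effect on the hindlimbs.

Most investigators would begin with a half-minute clasping test. However, mildly affected animals can maintain a normal splay for one or two minutes, losing it slowly thereafter, while wild types generally sustain it for six. A negative verdict should therefore await one filmed, uninterrupted six-minute tail suspension, ethically approved and halted for distress. A blinded observer measures the inter-hindlimb angle at 1–2 and 4–5 minutes, and narrower late angles in mutants suggest impairment. Because evidence for these intervals is limited, each new line needs its own minute-by-minute plot.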